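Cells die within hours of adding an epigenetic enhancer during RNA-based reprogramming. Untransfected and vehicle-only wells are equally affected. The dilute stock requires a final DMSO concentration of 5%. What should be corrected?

Correct the DMSO concentration. At 5% it is toxic to most cultured cells, and equal death in the untransfected and vehicle-only wells points to the solvent rather than the RNA or the enhancer. Aim for 0.1% or less, which means a stock at least 50 times stronger than your present one.

1. Make a fresh stock from powder at 1,000 times the working concentration or higher, using anhydrous, cell culture grade DMSO. For a 10 µM dose, for example, add 1 µL of 10 mM stock per mL of medium. Freeze it in single-use aliquots.

2. If solubility is limiting, check for a water-soluble form. Sodium butyrate and sodium valproate need no DMSO. Otherwise, lower the dose or test whether your cells tolerate 0.2 to 0.5% DMSO over the full treatment period.

3. Mix the stock into warm medium before feeding, since adding it directly to wells exposes cells to a concentrated pulse. Check for precipitate under the microscope.

4. Count the DMSO from all supplements towards the total, and match it in the vehicle control.

Before using more RNA, run a 48 to 72 hour test on spare cells at your reprogramming density. Include medium alone, 0.1% DMSO, and the enhancer at one third, one and three times the intended dose, all in 0.1% DMSO. This will reveal any compound toxicity that the solvent was masking. If the 0.1% vehicle wells still die while those in medium alone stay healthy, recheck the dilution and open a new bottle of DMSO.

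Restart with fresh cells, as the survivors are likely to reprogram poorly. Daily transfection adds its own stress, so introduce the enhancer after the first one or two transfections, once the cells look healthy. Keep an RNA-only arm as well, because RNA reprogramming is often efficient enough to drop the enhancer if you cannot find a tolerated dose.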